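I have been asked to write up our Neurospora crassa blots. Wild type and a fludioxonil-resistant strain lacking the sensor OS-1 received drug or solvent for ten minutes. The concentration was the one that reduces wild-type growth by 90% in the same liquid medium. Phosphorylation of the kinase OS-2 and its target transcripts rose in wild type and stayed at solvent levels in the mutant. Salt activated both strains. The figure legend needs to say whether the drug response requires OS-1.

Is there any reason to distrust the plain reading? A single concentration can mislead when it lies far above what inhibits growth. Surplus drug may then reach the kinase without the sensor, and the mutant's response hides a requirement that would be obvious with less drug.

These cultures were treated at the wild-type IC90, measured in the same medium, so dose divided by IC90 is 1. Wild type clearly responded at that level. This is already where I would want to judge dependence, and there is no residual mutant response to explain. I do not need a new dose series to write this legend.

I will quantify phosphorylated over total OS-2, compare each strain with its solvent control, and show untreated wild type alongside so that any baseline difference is visible. The transcripts get the same comparisons. The salt samples stay in the figure because they show that the mutant's pathway works.

The legend will say that fludioxonil-induced activation requires OS-1 at this concentration, and will give the medium, culture age and exposure time.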